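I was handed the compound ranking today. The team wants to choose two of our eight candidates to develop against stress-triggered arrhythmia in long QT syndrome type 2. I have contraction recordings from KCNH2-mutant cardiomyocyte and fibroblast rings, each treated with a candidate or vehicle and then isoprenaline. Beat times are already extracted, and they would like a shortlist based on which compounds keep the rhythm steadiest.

I can't rank protection until my challenge provokes the disturbance. Isoprenaline alone can even out mutant beating, and it skips sympathetic neurons that the variant may make hyperactive. Their activation can cause irregularity that survives propranolol, so these files could favor the wrong compounds.

I'll request rings fused with mutant sympathetic organoids, then record the first 30 seconds of 30 µM nicotine under 100 nM atropine. Since evidence spans few variants, I'll first confirm that vehicle-treated tissues turn irregular. Then I'll rank candidates by how much they limit the rise in interbeat-interval standard deviation.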